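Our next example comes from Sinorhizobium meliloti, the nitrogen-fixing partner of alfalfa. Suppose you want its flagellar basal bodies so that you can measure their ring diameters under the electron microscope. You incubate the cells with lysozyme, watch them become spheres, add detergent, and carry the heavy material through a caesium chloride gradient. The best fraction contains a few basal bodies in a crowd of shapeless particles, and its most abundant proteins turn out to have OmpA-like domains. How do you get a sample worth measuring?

Most people treat the whole cells, see those spheres, and assume that the wall has gone. But rounding only tells you that the wall has weakened. Pieces of peptidoglycan can apparently persist, each holding many OmpA-like proteins. They are too small to leave with the debris, yet large enough to pellet with your basal bodies, and they band nearby as well. So we will uncover and concentrate the wall before we digest it.

Begin by lysing washed cells on ice for 45 minutes. Your buffer is 50 mM Tris at pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM magnesium chloride and 1% dodecyl maltoside, or DDM, plus nuclease and protease inhibitors. Clarify at 10,000 × g for 25 minutes at 4 °C. Then give the supernatant 40 minutes at roughly 140,000 × g and 12 °C.

Now comes the part to underline. Resuspend that pellet in 50 mM Tris at pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors, with 0.5 mg/mL lysozyme. Hold it at 37 °C for 15 minutes, and repeat the fast spin. With their scaffold cut, the contaminants should remain above while the basal bodies go down.

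Bring the new pellet up in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, add caesium chloride to 30% weight per volume, and spin in a small swinging-bucket rotor at about 215,000 × g for 17 hours. To remove the caesium, dilute each fraction into buffer with 500 mM NaCl and 0.5% DDM, pellet it and resuspend it.

Check by gel, negative stain and mass spectrometry. If you have a subunit deletion mutant, make sure your rings vanish in it. And remember that the case for late digestion is qualitative, comes from a single species, and only infers the fragments. Divide your cells and try both orders yourself.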